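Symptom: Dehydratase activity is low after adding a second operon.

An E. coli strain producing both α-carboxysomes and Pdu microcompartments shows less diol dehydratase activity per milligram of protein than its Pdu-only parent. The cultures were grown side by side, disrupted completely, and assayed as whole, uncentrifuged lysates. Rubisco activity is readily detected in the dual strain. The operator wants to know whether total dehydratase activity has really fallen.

Most people would first repeat the lysate assay beside the parent, and that is the right move here.

Low activity needs a different response when it comes from purified particles. The isolation procedure for one of these compartments can leave the other behind, however alike they look. In that situation, you would divide the cells before breaking them, follow each established protocol as written, and test both isolates for both enzymes. These samples, however, were never fractionated. Nothing was thrown away, so selective recovery cannot explain the decrease, and parallel purifications are unnecessary.

Grow independent cultures of both strains with matched induction and harvest density. Lyse them identically and assay with fresh coenzyme B12, protected from light. Include a blank without substrate, use initial rates, and confirm that the rate scales with the amount of lysate. Divide each rate by the protein added.

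If the difference persists, report lower total dehydratase specific activity in the dual strain. A dehydratase immunoblot will help show whether the cells simply contain less enzyme.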